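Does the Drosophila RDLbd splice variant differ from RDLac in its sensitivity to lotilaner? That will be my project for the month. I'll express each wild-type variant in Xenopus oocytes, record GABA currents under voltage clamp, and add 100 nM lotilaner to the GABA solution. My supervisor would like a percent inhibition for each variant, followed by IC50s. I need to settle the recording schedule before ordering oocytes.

I have to specify which pulse that percentage comes from. On unexposed RDLac, 100 nM lotilaner added with 1 μM GABA makes the first peak about 30% bigger on average. Only the second shows inhibition, at around 30% below control. If I pooled them, a difference in onset could pass for a difference in sensitivity. I can't say whether RDLbd overshoots too, so I'll have to look.

I'll start with a GABA concentration curve for RDLbd and choose a concentration near EC10 or below to limit desensitization, matching the activation that 1 μM gives on RDLac. Then I'll clamp fresh cells at −80 mV and deliver five 30-second GABA pulses at one-minute intervals. The last ones must be steady and easy to measure.

Next come at least two pulses of GABA plus 100 nM lotilaner, with no drug beforehand. I'll express every peak and every 30-second current as a fraction of its counterpart in that cell's fifth baseline pulse. Cells vary a lot, so I want about ten per variant and treatment, averaged pulse by pulse.

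Separate cells will get 100 nM fipronil or 100 nM inactive enantiomer, whose chiral purity I need to confirm. Fipronil should inhibit straight away, and the enantiomer mean should stay within about 10% of baseline. A little sag there might be desensitization or contaminating active drug.

Against that inactive control, a flat or reduced first peak followed by inhibition means ordinary onset of block. A raised one followed by inhibition needs reporting in its own right.

The IC50s need separate recordings with preincubation and cumulative dosing. For RDLac at 10 μM GABA, I expect roughly 25 nM. Matching IC50s wouldn't prove matching onset, since fipronil has similar potency and the opposite first-pulse effect. I'll therefore compare the variants on three separate measures: first pulse, later pulses and IC50.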